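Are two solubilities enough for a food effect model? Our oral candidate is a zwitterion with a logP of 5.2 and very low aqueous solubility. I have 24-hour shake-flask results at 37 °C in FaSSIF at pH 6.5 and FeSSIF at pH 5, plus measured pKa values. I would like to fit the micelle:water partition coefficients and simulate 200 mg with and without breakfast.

Neither of your media contains fatty acid. For a lipophilic zwitterion, oleic acid can roughly halve fasted solubility and shift fed solubility either way with pH. Your coefficients could therefore overpredict fasted exposure and understate the food effect.

Run matched media with and without supplements. To the fasted base (3 mM taurocholate, 0.75 mM phosphatidylcholine), add 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol. To the fed base (15 and 3.75 mM), add 6.5 and 0.72 mg/mL. Measure fasted media at pH 6.5 and fed media at pH 5, 6.5 and 7.

Fit S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W), where S0 and Si are neutral and ionized aqueous solubilities, Kn and Ki their coefficients, B is bile salt molarity and W is 55.6 M. Fit the standard and supplemented pairs separately, because the equation ignores composition. Start with fasted pH 6.5 and fed pH 5, keeping the rest as checks.

Simulate both sets, provisionally favouring the supplemented one. The evidence is thin, so check against fasted clinical exposure, or report both if you have none.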